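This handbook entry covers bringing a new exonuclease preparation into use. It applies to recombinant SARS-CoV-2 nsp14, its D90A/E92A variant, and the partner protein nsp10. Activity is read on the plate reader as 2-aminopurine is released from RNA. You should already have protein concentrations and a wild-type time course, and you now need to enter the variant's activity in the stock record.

1. Measure the variant against enzyme-free RNA, because labs disagree about whether it is completely inactive.
2. Assay every separately purified subunit alone, including the variant, and then combined at matched concentrations. A rising mixture by itself cannot identify the source.
3. Continue well beyond the wild-type plateau, since a lag can conceal slow cleavage.
4. Suspect contamination if one component gives comparable activity. Dependence on mixing supports intrinsic catalysis, but leaves wild-type carryover possible.
5. Verify by FRET or gel, since assays may disagree. Record "detected" or "not detected" with conditions and detection limit.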